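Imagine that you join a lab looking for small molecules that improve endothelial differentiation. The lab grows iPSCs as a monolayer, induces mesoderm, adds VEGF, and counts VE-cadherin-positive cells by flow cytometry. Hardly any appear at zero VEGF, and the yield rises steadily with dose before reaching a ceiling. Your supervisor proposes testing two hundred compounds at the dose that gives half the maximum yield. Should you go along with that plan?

You should, and it is worth seeing why. There is a related system in which that plan goes wrong. Stem cell spheroids in a three-dimensional gel can make vascular networks without added growth factors, probably because they produce their own. Giving them VEGF and FGF2 encourages outward sprouting in place of internal assembly, with little change in the final quantity. A half-maximal dose may not exist, and a compound may destroy vessels in only one medium. There, you would screen both with and without supplements.

Now look at what your lab has. The cells are in a monolayer, and they make almost no endothelium unless you supply VEGF. Dose really does set yield, so the midpoint is real, and it leaves room for a helpful compound to raise the count.

So fix VEGF at that midpoint and put vehicle wells on every plate, along with saturating VEGF as a positive control. Divide each compound's endothelial count by the vehicle mean, set your threshold from the vehicle scatter, and confirm the winners in fresh differentiations.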